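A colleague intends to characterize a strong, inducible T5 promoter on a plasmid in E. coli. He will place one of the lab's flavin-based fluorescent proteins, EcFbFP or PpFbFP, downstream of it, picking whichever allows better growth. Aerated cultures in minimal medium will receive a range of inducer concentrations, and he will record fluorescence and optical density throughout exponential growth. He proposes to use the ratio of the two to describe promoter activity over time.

The plan needs a different reporter. With this kind of expression in minimal medium, both candidates give steadily decreasing fluorescence/OD during exponential growth, and glycerol makes the decrease larger than glucose does. YFP under the same promoter stays nearly constant. He would be describing a promoter winding down when the trend depends on the protein he picked.

Selecting for good growth will not protect him, since EcFbFP drifts even though its cells grow about as well as those making YFP. Adding an LVA degradation tag does not correct it either. Synthesis may be outrunning the flavin supply, among other possible causes, but he does not need to settle that to fix the experiment.

He should clone iLOV as his flavin reporter. This is the change that matters most. It abolishes the decline with either carbon source and tracks YFP closely over a broad range of IPTG concentrations.

Next, he should build a YFP or GFP benchmark, keeping the promoter, vector and host identical. Replicate wells of the iLOV strain, the benchmark strain and nonexpressing cells should share a single plate, with the medium and inducer concentrations he means to study. The plate must be well aerated, because the benchmark protein needs oxygen to become fluorescent.

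Along with OD and the benchmark channel, he can record iLOV using 450 nm excitation and 495 nm emission. For each channel, he should divide fluorescence by OD and subtract the same quantity for the nonexpressing cells. He should then compare the corrected trends over an exponential window such as OD 0.4 to 0.8, leaving out the approach to stationary phase, when changing oxygen can distort YFP.

Wherever iLOV and the benchmark agree, he should report the trend as promoter activity. Wherever they disagree, he should measure mRNA and let that decide.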